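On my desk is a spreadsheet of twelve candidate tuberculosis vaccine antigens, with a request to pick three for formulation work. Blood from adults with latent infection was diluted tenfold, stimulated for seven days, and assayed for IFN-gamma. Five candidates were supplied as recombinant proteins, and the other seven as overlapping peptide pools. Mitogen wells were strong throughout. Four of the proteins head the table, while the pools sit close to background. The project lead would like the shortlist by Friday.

If I simply take the top three, I may be selecting on how the antigens were supplied. Pools that work overnight can give almost nothing after a week in diluted blood, probably because proteases remove the peptides while proliferating cells still need stimulation. The mitogen wells cannot reveal that loss. I must treat those seven candidates as unresolved, and I cannot rank across formats.

On Friday I will propose this plan.

1. I will first test a known antigen as both protein and peptides, overnight and for seven days, in sensitized and unexposed donors. Reports differ between labs and degradation is unproven, so I need my own check. A peptide response that appears only overnight would point to a format artifact.
2. I will obtain all twelve candidates as low-endotoxin recombinant proteins. This is the change that matters most.
3. I will calculate endotoxin exposure as EU/mL = EU/mg × µg/mL ÷ 1,000 and aim below about 0.1 EU/mL. At 5 µg/mL, that means less than 20 EU/mg. Contamination could be flattering the current leaders.
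4. I will mix 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine, giving 5 µg/mL in 1:10 blood. This plate scale needs a pilot, since the supporting experience is with 1 mL cultures.
5. I will include medium, mitogen, a known protein antigen, and an irrelevant protein produced like the candidates.
6. After seven days at 37°C in 5% CO₂, I will harvest, measure IFN-gamma and subtract each donor's background.
7. I will set thresholds from unexposed donors, whose responses would suggest contamination or cross-reactivity, and only then rank the candidates.

If we cannot afford the proteins, I can compare all twelve as peptides by overnight ELISpot, accepting that it favors circulating effector cells. Adding more peptide to the long cultures is an untested fix, and I will not base a shortlist on it.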